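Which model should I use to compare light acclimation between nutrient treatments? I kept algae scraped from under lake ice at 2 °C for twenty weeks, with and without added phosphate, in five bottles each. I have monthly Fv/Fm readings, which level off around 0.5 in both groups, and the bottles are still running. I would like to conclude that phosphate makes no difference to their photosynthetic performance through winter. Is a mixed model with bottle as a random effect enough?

Run rapid light curves before fitting any model, and compare treatments only at dates with measurable electron transport. Long-incubated algae can hold Fv/Fm near 0.5 after transport becomes undetectable, because the ratio reflects only potential efficiency. Your groups might match because neither is photosynthesising.

Expose each dark-adapted sample to rising 20-second light steps, reaching an irradiance that saturates fresh material. At each irradiance E, relative transport is 0.5 × E × (Fm′ − F)/Fm′. Verify flat responses against active algae and a filtered blank. For earlier months without curves, state only that variable fluorescence remained detectable.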